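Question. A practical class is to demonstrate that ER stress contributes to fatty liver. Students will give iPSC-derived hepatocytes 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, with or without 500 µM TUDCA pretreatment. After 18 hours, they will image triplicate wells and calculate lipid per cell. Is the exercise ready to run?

Model answer. The exercise blocks one contributor to a response while driving another hard. Whatever the second produces independently may survive the block, so the first seems less important than it is.

Here the fatty acids supply over half the signal without thapsigargin. The combined stress may also overwhelm TUDCA, though that is untested. At this load, students should expect essentially no rescue, and would infer that ER stress is irrelevant.

The exercise needs revising, because 200 µM palmitate masks a rescue that is visible at 0–50 µM. The instructor should pilot 0, 50, 100 and 200 µM, keeping the oleate. Each level needs fatty acids with and without thapsigargin, each with and without TUDCA. The class should use the lowest load at which thapsigargin clearly adds lipid above its fatty-acid-only control, once rescue there has been confirmed.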